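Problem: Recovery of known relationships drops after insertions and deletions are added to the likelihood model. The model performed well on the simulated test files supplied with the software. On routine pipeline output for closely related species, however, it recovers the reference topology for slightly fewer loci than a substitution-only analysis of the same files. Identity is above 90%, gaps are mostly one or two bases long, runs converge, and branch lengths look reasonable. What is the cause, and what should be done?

The likeliest cause is alignment bias. Simulated files usually contain the true alignment, whereas ClustalW-style aligners squeeze unrelated bases into shared columns, which a column-by-column indel model explains with false histories. This can reverse its topological advantage even above 90% identity with short gaps.

1. Aligners and models differ, so test yours. Simulate matching loci, strip the gaps and realign through the pipeline. An advantage confined to the true alignments implicates the aligner.

2. Realign affected loci under different guide trees. If the topology follows the guide, try estimating alignment and tree jointly in BAli-Phy.

3. If conflicting gaps cluster in homopolymers or repeats, mask them, since slippage and sequencing errors create false shared indels.

4. Compare loci gained and lost with a sign test, because a small drop may be chance, particularly where gene trees truly differ.

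Keep the substitution-only analysis for topology unless the indel model wins after realignment. Judge relative branch lengths separately, since the indel model may still estimate them better.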